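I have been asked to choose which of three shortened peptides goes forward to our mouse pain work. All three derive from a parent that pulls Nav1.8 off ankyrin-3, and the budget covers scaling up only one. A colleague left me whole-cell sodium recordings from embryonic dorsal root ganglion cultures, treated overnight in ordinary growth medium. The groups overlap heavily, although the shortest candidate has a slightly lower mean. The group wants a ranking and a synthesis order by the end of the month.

Those recordings cannot support a ranking, because the neurons were resting. Displacing ankyrin lowers conductance in sensitized or injured neurons, probably by exposing newly delivered channels to endocytosis. At rest, a good candidate and a dead one look alike, so I would be spending the budget on noise. I need new recordings.

1. I will put most coverslips into stimulated groups covering the candidates, the parent and scrambled controls, keeping smaller resting groups.
2. I will find a concentration that stimulated cells tolerate and add peptides 24 hours ahead.
3. Immediately before recording, each coverslip gets 250 µM 8-Br-cAMP for 30 minutes at 37°C. This step decides whether the comparison means anything. I will stagger coverslips and keep recording windows short and equal, since sensitization may fade.
4. I will first confirm that stimulation raises conductance in scrambled controls. Total sodium conductance should roughly double, while the tetrodotoxin-resistant rise is smaller. These expectations rest on little evidence, so my pilot sets the local values.
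5. I will patch neurons under 30 µm in sodium-isolating solutions with 500 nM tetrodotoxin, alternating with same-day controls. From −70 mV, I will apply 100 ms steps from −60 to +60 mV in 10 mV increments, with 60–80% series resistance compensation.
6. I will calculate Gmax = Imax/(Vtest − Vrev) from peak current density, its test voltage and my sodium reversal potential.
7. I will start from 16 × (SD/difference)² cells per group and add more for multiple comparisons.

A candidate qualifies if its culture-adjusted confidence interval shows a reduction against stimulated scramble. It fails only if a valid assay excludes the minimum effect I set beforehand, and otherwise I repeat it. Any reduction at rest needs checking for toxicity or direct block. Then I can rank the qualifiers, treating those I cannot distinguish as tied.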